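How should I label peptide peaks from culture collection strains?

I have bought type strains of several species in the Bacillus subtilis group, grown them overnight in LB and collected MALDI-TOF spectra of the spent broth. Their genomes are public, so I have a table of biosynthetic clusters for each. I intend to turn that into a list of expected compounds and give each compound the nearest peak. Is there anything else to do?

Best answer: Treat that table as a list of candidates. A type or laboratory strain can have the cluster for its species' characteristic lipopeptide and make none that you can detect. Nearest-peak matching would then put that name on something unrelated. Let measurements of each strain decide, and grow a verified producer and some other isolates beside it.

You also need the cells. Pumilacidins mostly remain there, while broth commonly shows bacillibactin at m/z 883.4, which is too widespread to indicate a species.

Sample LB, tryptic soy and glucose–glutamate cultures between about 8 and 72 hours. Extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, and spot extracts and supernatants separately with cyano-hydroxycinnamic acid. Scan m/z 800–3500 in positive reflector mode. Support labels with medium blanks, fragmentation and adducts at +22 and +38 Da, leaving unmatched peaks unnamed.

If a compound never appears, the producer works and protein fingerprinting confirms identity, report "not detected under these conditions." Few strains have been examined, and some type strains produce well, so check each one.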